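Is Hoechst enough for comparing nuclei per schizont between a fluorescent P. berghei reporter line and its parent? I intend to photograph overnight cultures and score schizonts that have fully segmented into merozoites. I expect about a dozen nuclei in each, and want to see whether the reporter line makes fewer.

Yes, it is. Hoechst counts become hard to interpret in schizonts that arrest without making merozoites, as in the pbsip2 conditional knockout. There, foci can far outnumber Giemsa nuclei, probably because several chromosome sets share a nucleus.

You are scoring fully segmented schizonts. Each merozoite has one nucleus containing one genome, so each focus is a nucleus, and you need no second stain or envelope imaging. Code the images so that you score them blind, count the foci, and compare the lines as nuclei per schizont.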